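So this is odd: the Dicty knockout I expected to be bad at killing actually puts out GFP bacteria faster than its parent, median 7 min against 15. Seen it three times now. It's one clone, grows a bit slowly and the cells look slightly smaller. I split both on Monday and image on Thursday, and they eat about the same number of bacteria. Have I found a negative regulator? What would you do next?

Possibly, but I'd first suspect culture density. A slower grower split on Monday will be less dense by Thursday, and cells grown to a few million per ml can destroy bacteria severalfold more slowly while still eating normally. That could explain your whole gap, though it may vary with strain and bacterium. A clonal quirk is next likeliest.

1. Seed each line according to its doubling time, and count at harvest. Compare both at about 0.7 million cells/ml and again at 3 million, since very fast killing in sparse cultures can hide a real advantage. If speed follows density rather than genotype, that's your answer.
2. Test two more independent knockouts against a freshly thawed parent, and re-express the gene. Rescue should restore the parent's speed at matched density.
3. Confirm killing by colony counts, and check phagosomal pH, since faster acidification can quench GFP sooner.

If it survives all three, you have a good case for a negative regulator, though the effect could be indirect.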